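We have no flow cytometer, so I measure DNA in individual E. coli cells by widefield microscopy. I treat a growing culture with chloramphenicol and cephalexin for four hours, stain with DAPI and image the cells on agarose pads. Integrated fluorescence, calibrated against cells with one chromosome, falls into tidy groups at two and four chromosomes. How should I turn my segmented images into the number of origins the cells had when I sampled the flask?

Those images give you a ceiling on that number, provided division stopped and all forks finished. Although chloramphenicol blocks protein synthesis rapidly, cells close to initiation can still fire. They complete the added round and move neatly from your two-chromosome group to your four-chromosome group. This happens in the flask, so a microscope inherits the same error as a cytometer. Your mean could be around a quarter higher than with rifampicin, which stops initiation sooner.

Prepare fresh exponential cells and add 300 µg/ml rifampicin together with 36 µg/ml cephalexin. Incubate for about four hours, confirming that the intensity distribution has settled. Sum the fluorescence over each whole cell and assign its chromosome number. Then multiply each chromosome number by its fraction of the population and add the products.

Not every lab sees the same drug difference, so test yours. Give half of that culture 200 µg/ml chloramphenicol plus cephalexin instead, image it identically and take the ratio of the means. Report the rifampicin value as your origin count, and keep the two datasets separate.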